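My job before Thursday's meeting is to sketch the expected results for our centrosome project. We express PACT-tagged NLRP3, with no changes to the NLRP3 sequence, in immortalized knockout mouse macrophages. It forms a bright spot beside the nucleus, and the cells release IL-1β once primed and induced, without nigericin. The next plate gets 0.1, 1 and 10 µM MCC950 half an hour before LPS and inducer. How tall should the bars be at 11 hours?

The usual forecast is a steep decline because the binding site is intact, but that overlooks the protein's conformation. MCC950 stabilizes closed NACHT, and packing NLRP3 onto a scaffold seems to loosen it. Having drug waiting as the protein is made does not overcome this. Since our fusion both clusters and fires unprompted, I will draw all three bars near 100%, calculated as 100 × treated/vehicle for that line.

I don't want flat bars read as NACHT independence. I will request parallel titrations of oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM), which act differently and should give falling curves. Only doses that spare a NACHT-free trimerized pyrin domain will count. A Walker A version of the fusion should be silent if ATP binding is required. R258W and nigericin-treated wild type will show whether our MCC950 works.

I will label the sketch as a prediction, since experience with such fusions is limited and the loosening has not been measured directly.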